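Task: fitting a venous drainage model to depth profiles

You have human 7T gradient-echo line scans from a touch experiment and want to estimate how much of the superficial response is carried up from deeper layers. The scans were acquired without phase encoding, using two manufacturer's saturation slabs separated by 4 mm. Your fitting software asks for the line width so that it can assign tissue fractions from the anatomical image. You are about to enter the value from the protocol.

**Likely problem:** The gap may greatly understate the width. Thick slabs saturate gradually at their edges, so neighbouring tissue and veins enter the profile. The model could mistake this mixing for drainage.

**Check:** Repeat the protocol with phase encoding and identical timing, with and without saturation. Average about ten cross-line profiles. Measure the half-maximum width, the centre signal retained, and the share of signal outside both that width and the intended 4 mm. Do not borrow another site's value, because some get about 7–9 mm at your gap and others need overlap to do so.

**Existing data:** Enter the measured width. If the cortex bends within it, treat the drainage estimate as unreliable.

**Future scans:** Put the slab centres at ±(thickness + gap)/2. Lower the gap from +4 mm, making it negative only while enough centre signal is left, and keep the narrowest line with adequate temporal SNR. Below roughly 6–9 mm, expect heavy signal loss. If the model needs about 4 mm, have two thin, sharp inner bands and two thick outer bands programmed.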